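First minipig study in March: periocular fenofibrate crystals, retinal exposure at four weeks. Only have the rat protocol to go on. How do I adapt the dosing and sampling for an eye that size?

Keep the rat crystals and scale the drug mass by eye size, since body weight would greatly overestimate the dose. I'd pilot two animals first.

1. Start with about ten times the rat dose in 50 to 100 µL, or the smallest volume that injects reproducibly, keeping crystal size the same. A compact depot can give several times the retinal level of the same dose in a large bleb, possibly because less is lost to vessels and lymphatics. That is uncertain for sub-Tenon's fenofibrate, so compare with the same dose in 0.5 mL if animals allow. The sclera is much thicker, so include a higher concentration if you can.
2. Under general anaesthesia, prepare with 5% povidone iodine and deliver into the posterior sub-Tenon's space through a small superotemporal snip, using the finest blunt curved cannula that passes the crystals. Prime it and assay a mock dose, since dead space matters at this volume. Resuspend immediately beforehand, inject slowly and hold the opening closed for a minute.
3. Examine the eyes and measure pressure at baseline, days 1 and 3, then weekly. Collect plasma at those visits, plus 1 and 6 hours.
4. Plan three or four animals at four weeks, ideally with a one-week group to distinguish poor penetration from early depletion. Dose one eye so that the other shows systemic contribution.
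5. At necropsy, recover the depot first, change instruments, and take 6 to 8 mm punches under it, at the visual streak and opposite it. Separate retina from RPE/choroid, as whole-tissue averages hide steep gradients.

Assay both fenofibrate and its active metabolite, fenofibric acid. Esterases keep working after collection, so dissect cold, freeze promptly and validate an esterase inhibitor. Rehearse on abattoir pig eyes before March.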